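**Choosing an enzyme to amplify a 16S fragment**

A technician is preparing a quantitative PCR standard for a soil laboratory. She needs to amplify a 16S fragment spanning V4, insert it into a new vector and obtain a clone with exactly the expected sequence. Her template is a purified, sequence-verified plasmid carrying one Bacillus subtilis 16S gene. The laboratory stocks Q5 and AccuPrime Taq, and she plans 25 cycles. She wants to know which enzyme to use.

Most people would reach for the enzyme with the higher fidelity, and here that is correct. She should use Q5.

Fidelity is a poor guide when 16S genes are amplified from a mixed community. There, incomplete products prime on related templates and form chimeras, which software often misses, so enzymes must be compared on measured chimera formation. This reaction contains a single 16S sequence. An incomplete strand that anneals to another copy is extended into the same sequence it would have had anyway. A mock community comparison would add nothing.

Base misincorporation is the error that matters, because a wrong base in the cloned molecule is inherited by every plasmid descended from it. She should amplify with Q5 under the supplier's recommended conditions, keeping to 25 cycles or fewer if the yield is sufficient. After confirming one band of the expected size, she should purify and clone the product. She can then sequence the inserts from a few colonies in both directions and keep one that matches the reference exactly.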